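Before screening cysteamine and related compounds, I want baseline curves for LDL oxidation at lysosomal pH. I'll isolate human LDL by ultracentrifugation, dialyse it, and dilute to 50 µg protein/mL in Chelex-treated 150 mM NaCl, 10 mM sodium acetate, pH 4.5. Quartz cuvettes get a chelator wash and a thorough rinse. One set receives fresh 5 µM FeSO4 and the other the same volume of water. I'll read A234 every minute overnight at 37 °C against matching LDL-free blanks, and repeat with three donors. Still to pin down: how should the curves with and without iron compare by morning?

If these curves misled you despite clean blanks, the likeliest cause would be light scattering. LDL oxidised at acidic pH aggregates, which adds to A234, and the aggregates can later settle out of the beam. LDL-free blanks cannot show either effect. This is quite likely overnight and can be large, but it mainly follows diene formation, so it affects the late amplitude without undoing the comparison. Reading at 680 nm as well, where dienes don't absorb, will show when it begins.

You might also lose the contrast if stray metal oxidised the water control. That would take contamination competing with 5 µM added iron, which is unlikely after dialysis, Chelex and washed cuvettes. Conversely, leftover EDTA could alter the iron's reactivity, but it would need to reach micromolar levels after dialysis, dilution and thorough rinsing. Acidity itself is no obstacle, since ferrous iron stays soluble and oxidises LDL effectively at pH 4.5.

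By morning, you should have recorded substantial oxidation with iron, while the controls stay nearly flat or drift up slowly. Expect the iron curves to show a lag, roughly tens of minutes to a couple of hours depending on donor, followed by a rapid rise and a slower phase. A further rise from aggregation and an eventual fall from settling may follow. Use lag time and the early slope as your screening baseline, since the final absorbance will no longer measure dienes alone.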